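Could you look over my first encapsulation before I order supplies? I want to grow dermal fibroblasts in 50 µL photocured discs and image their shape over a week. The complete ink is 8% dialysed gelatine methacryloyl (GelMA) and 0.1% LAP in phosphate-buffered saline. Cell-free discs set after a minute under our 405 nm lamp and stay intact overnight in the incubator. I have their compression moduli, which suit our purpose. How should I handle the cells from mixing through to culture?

Most people would first try mixing warm, curing at room temperature and washing in warm medium, and that is the right plan for your ink.

That routine becomes risky when an ink contains a small toxic comonomer such as N,N-dimethylacrylamide (DMA). Most of the DMA can remain free after a short cure has set the gel, and it harms warm cells far more than cold ones. Working quickly is then insufficient, so such gels are cured and washed at about 4 °C and warmed only afterwards. Your ingredients are dialysed GelMA, LAP and saline. The reactive double bonds are attached to gelatine chains, and there is no small comonomer to remove.

1. Dissolve the GelMA warm, add the LAP, and hold the sterile ink at 37 °C, protected from light.
2. Harvest the fibroblasts just before each batch, because long waits in suspension weaken them.
3. Resuspend them gently in the ink and cast promptly. Keep the interval between casting and illumination the same for every disc.
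4. Cure at room temperature for your established minute, with the lamp at the same distance.
5. Rinse in warm medium, replace it with fresh medium, and move the discs to 37 °C.
6. Stain separate discs for viability on days 0, 1 and 7, and look for spreading. An immediate stain alone would miss delayed injury from light, radicals or handling.
7. Measure the modulus of a few discs containing cells to confirm that it still suits you.

Chilling may give these cells no protection, and it could change the material you have already characterised. GelMA at this concentration with LAP tends to cure stiffer if chilled first. If you ever switch to cold curing, fix the chilling time and measure stiffness again. For this experiment, go ahead on the bench.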